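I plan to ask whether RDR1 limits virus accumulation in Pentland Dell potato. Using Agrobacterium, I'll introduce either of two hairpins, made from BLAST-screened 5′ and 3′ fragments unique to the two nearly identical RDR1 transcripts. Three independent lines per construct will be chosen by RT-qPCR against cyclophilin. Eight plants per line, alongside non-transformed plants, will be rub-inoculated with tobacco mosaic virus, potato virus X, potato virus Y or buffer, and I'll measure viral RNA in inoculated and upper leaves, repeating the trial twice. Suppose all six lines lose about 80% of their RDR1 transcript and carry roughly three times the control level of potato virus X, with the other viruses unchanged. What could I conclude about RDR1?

The first thing I'd want to exclude is silencing of RDR2 or RDR6, particularly because RDR6 can restrict potato virus X. That would require both hairpins, made from different regions, to produce small RNAs that match the same unintended transcript well enough to deplete it. These RDR families are quite divergent at the nucleotide level, and you have screened the fragments for uniqueness, so that coincidence is unlikely. Secondary small RNAs spreading along RDR1 would face the same sequence barrier. Measuring RDR2 and RDR6 in your existing cDNA would be a cheap confirmation.

The other consideration is that your controls have not been through transformation and regeneration. Insertion effects and somaclonal variation can alter a potato line, but they would hardly give six independent lines the same threefold increase in one virus. A general effect of hairpin expression, such as competition for the silencing machinery, is not strictly excluded without an unrelated hairpin. However, it would have to weaken defence substantially while leaving the other two viruses unaffected, which makes it a less likely explanation than loss of the intended target.

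You could reasonably conclude that RDR1 helps limit potato virus X accumulation in Pentland Dell under these conditions, in whichever leaves show the increase. The conclusion applies to the two RDR1 transcripts together, since both are targeted. For tobacco mosaic virus and potato virus Y, you can say that an 80% knockdown had no detectable effect, although the remaining RDR1 or another RDR might be sufficient to restrain them.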